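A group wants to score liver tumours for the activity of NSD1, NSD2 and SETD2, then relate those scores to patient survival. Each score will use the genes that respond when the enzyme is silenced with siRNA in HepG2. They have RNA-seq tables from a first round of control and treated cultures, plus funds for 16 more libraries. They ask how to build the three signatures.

Begin with how a gene enters a signature:

Observed change = effect of losing the enzyme + off-target effects + noise.

Only the first term requires the enzyme to be present. As baseline expression approaches zero, that term vanishes while the others remain. A non-targeting control cannot cancel effects peculiar to another siRNA, and replication makes those effects more significant. An absent enzyme can therefore acquire a signature, which might even track survival if it contains growth genes.

This is the likely outcome for NSD1, whose mRNA in HepG2 is about 1% of TBP or less. The work must therefore start from baseline expression.

1. In the control libraries, calculate parts per million as 1,000,000 × gene value ÷ protein-coding total. Compare each target with the modestly expressed TBP, and treat values below about 1 part per million as suspect. Repeat in an independent dataset. Avoid percentile ranks, which flatter nearly silent genes.

2. Test the actual stock by RT-qPCR and western blot beside an expressing line. Include a control without reverse transcriptase and inspect raw Ct values, because percentage knockdown means little near background.

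3. Build no signature for an undetectable target. Low RNA does not prove that protein is absent, so retain NSD1 if a band of the right size vanishes on knockdown. Published HepG2 phenotypes cannot replace this evidence.

4. If only NSD2 and SETD2 pass, sequence four replicates each of control, both single knockdowns and the double, holding total siRNA constant. First confirm depletion and blot each mark against total H3.

5. Verify key signature genes with independent siRNAs or rescue.

6. Derive the NSD1 signature in an expressing line, or restore NSD1 alongside a catalytically inactive control.

Only then score the tumours. NSD2 may matter more when NSD1 is missing, so test whether its signature holds in cells expressing both.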